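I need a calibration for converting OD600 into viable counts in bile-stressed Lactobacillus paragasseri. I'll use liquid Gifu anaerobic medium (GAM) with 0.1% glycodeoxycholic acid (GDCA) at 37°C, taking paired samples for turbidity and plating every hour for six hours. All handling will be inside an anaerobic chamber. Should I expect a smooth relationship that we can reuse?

Oxygen exposure from repeated opening is the usual concern, but your chamber removes it.

More important is that both measurements start with a pipetted portion of one culture. Two methods can't check each other against a fault in the sampling they share. If a medium firms up as it incubates, both receive material that may not represent the tube.

So I wouldn't expect a dependable curve. Your later pairs may be impossible to collect, or wrong by an unpredictable amount in either direction, and you would build that error into every future conversion.

This particular combination, GAM with 0.1% GDCA, can solidify little by little. The observation comes from one report and has no explanation yet. Calibrate at 0.05% GDCA, where six hours of sampling is practicable, and use that level in the subsequent experiments too. Taurodeoxycholic acid, despite the common core, can be kept at 0.1%, as can glycocholic and taurocholic acids, though each would need its own calibration. Confirm your medium batch first by tilting and pipetting sterile and inoculated tubes hourly for six hours, and reject both measurements from any culture that thickens.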